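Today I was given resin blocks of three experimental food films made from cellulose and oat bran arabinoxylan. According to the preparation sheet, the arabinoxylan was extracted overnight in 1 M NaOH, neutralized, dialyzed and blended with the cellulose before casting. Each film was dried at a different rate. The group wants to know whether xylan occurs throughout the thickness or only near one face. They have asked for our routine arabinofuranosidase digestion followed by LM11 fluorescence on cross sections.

Oat and LM11 together make me ask whether the enzyme will be enough. In differentiated grain, it leaves several layers under the aleurone almost unlabeled even though they contain xylan. Those walls need urea swelling and alkali, probably because acetyl esters still obstruct the antibody after arabinose is removed.

This arabinoxylan, however, has already spent a night in 1 M NaOH. That strips acetyl and ferulate esters, and nothing in the casting procedure puts them back. A mild alkali treatment on the slide would have no such esters to remove and could damage the films. Arabinose side chains do survive alkaline extraction, so the requested digestion makes sense. I will use the routine procedure.

1. I will cut adjacent cross sections from several pieces of each film, mount them on adhesive slides and record which face dried against the dish.
2. I will digest one set with arabinofuranosidase under the supplier's recommended conditions and hold another in buffer alone.
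3. Both sets will get three five-minute PBS washes. I will check that the films are still in place, then block with 1% BSA in PBS for 30 minutes.
4. LM11 will go on in blocking buffer for an hour at room temperature and remain overnight at 4 °C.
5. The next morning I will wash, apply fluorescent anti-rat secondary antibody, wash again and mount.
6. My specificity controls will be a xylanase-digested section and one given LM11 preincubated with wheat arabinoxylan. Both should lose the signal. A section without primary antibody will show the background.
7. I will image from one face to the other, holding the exposure constant across all slides.

If the controls behave, I will draw the distribution from the enzyme-treated sections. My report will say where xylan is detected in each film, without treating fluorescence as a concentration.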